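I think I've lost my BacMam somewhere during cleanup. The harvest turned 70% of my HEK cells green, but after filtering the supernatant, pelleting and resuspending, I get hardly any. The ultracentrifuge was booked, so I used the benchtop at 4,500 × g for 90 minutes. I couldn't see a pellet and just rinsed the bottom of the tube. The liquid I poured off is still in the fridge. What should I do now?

Your virus is almost certainly in the liquid in the fridge. A spin at 4,500 × g for 90 minutes pellets very little baculovirus, and it keeps for months at 4°C in the dark.

Test that liquid on HEK cells at the volume that worked before, and check tomorrow. If you get near 70%, use it as it is. If you need it concentrated, spin at 80,000 × g for 75 minutes at 4°C over a 25% sucrose cushion, then let the pellet soften in PBS overnight. Without the ultracentrifuge, use a 100 kDa centrifugal concentrator in the benchtop.

Should the liquid also be weak, suspect the filter and use 0.45 µm PES next time. Keep every fraction until you've seen green cells.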